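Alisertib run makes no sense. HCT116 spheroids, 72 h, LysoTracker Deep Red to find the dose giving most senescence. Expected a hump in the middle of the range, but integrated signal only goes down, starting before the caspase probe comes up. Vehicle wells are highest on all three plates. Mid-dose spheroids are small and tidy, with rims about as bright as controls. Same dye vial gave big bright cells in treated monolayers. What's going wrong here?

Most likely nothing is wrong, and your integrated signal is measuring the amount of living tissue. In spheroids, LysoTracker Deep Red collects in the viable outer layers, so the total tends to fall with dose, much as ATP does. Vehicle HCT116 spheroids keep growing for 72 h, while alisertib arrests them, so the total falls before any apoptosis appears. Arrest may brighten the rim slightly, but usually too little to offset the smaller size and give a hump.

Check this in your existing images by plotting integrated signal against spheroid area, then plotting background-subtracted mean intensity in the outer 30 to 50 µm against dose. If size explains the decline, treat the total as a viability readout, confirming it against ATP in a few stained wells per dose, since the match may vary with line and drug. Your similarly bright rims suggest that mean intensity will be nearly flat.

The arrested cells may still become senescent. Senescence often takes five to seven days to develop, and slower cycling in spheroids means fewer cells have passed through the faulty mitoses that alisertib causes. Poor contrast could also hide it, since crowded, nutrient-limited control cells can expand their lysosomes too, and enlarged senescent cells can hold more dye without being brighter per pixel. The monolayers show that the dye works, but check that the rims aren't saturating the detector.

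For the next run, take vehicle and three doses that give small, intact spheroids with little caspase signal. Sample at 72 h, wash out the drug, and sample again around day seven. Include untreated spheroids seeded to match the treated size, with treated monolayers as your positive control. Pool about ten spheroids per condition, dissociate them, then stain and measure median LysoTracker signal per live cell by flow. Set the gates generously, because polyploid cells are easily discarded as doublets. A rise at 72 h points to an imaging limitation, while a rise only at day seven points to timing.

LysoTracker alone won't establish senescence, so choose the dose with SA-β-gal, p21, loss of EdU incorporation and failure to regrow after replating.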